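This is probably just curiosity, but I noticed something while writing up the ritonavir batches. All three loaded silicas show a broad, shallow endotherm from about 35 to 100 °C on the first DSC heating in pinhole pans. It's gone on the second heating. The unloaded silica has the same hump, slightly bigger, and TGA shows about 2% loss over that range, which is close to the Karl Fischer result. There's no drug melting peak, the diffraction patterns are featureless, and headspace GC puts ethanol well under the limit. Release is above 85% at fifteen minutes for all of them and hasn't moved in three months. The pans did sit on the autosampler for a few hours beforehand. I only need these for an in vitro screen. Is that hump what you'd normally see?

Yes, that's the usual hump from adsorbed water leaving the silica. It escapes through the pinhole on the first heating, so there's none left for the second. The unloaded carrier shows it too, and the agreement between TGA and Karl Fischer pretty well settles it. The blank's hump is slightly bigger because it has more silica per milligram and no drug covering its surface.

About 2% water is unremarkable, and some may have been picked up on the autosampler. With no crystallinity and release steady for three months, the batches are fine for your screen and need no further drying or testing. Keep them tightly capped with desiccant, and dose by assayed drug content so the water is accounted for.

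For the write-up, you could say, "A broad endotherm at 35 to 100 °C, also present in the unloaded carrier and absent on reheating, was attributed to loss of adsorbed water, consistent with TGA and Karl Fischer results." Show the first heating as your evidence that there's no drug melt, since heating past the melting point would erase any crystals before the second.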